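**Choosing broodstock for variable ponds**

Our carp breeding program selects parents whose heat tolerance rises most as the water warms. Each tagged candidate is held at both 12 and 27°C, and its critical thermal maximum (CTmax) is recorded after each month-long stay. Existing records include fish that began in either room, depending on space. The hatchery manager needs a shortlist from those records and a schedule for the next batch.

1. Compare starting groups at each temperature, with confidence intervals. A cold-only gap suggests lingering warm history, which can add about 1°C to cold CTmax. Checking matters because the evidence is limited to killifish.
2. Rank warm-minus-cold gains within starting groups. A pooled ranking can reject good parents simply because they began warm, even with equal group sizes.
3. Start the whole next batch cold, then allow four weeks warm, because prior cold appears not to affect warm readings.
4. Keep some controls at constant temperature, since a fixed sequence cannot otherwise separate acclimation from time and retesting.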